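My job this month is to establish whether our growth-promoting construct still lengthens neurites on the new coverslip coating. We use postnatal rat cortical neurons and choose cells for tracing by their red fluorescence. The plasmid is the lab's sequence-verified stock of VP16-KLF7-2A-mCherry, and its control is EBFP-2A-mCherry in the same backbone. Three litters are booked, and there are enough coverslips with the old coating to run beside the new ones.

A rushed answer could mistake a coating that helps every neuron for an effect of the construct, so each surface needs its own control.

The plasmid name also gives me a moment's pause. When KLF6 sits upstream of 2A-mherry, most of its effect on neurite length can disappear. The evidence for that is narrow, but with KLF6 I would use the untagged gene and a separate reporter, at one part reporter to four parts test plasmid. My insert, however, is VP16-KLF7, which is already known to work in precisely this arrangement. I am making no assumption about a relative, and changing the coating does not change the encoded protein. I will use the stock as it is.

First, I will prepare neurons at the same age from each litter, around postnatal day 7, when baseline growth is fairly low.

Second, I will split each preparation and transfect equal amounts of the KLF7 plasmid or its EBFP control. The linked mCherry identifies transfected cells, so no additional reporter is needed.

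Third, I will plate both groups on both coatings at equal density. Every litter then contributes to all four conditions.

Fourth, I will fix everything at one time point, two to three days later, and stain for βIII-tubulin. With the slides coded, I will trace at least 200 red neurons per condition, applying the same selection rules throughout.

Fifth, I will calculate culture means and subtract the control from the KLF7 value for each coating within each litter. The three litters are my replicates, and I will report those differences with their uncertainty.

If the gain appears on both surfaces, the construct works on the new coating. If it is clearly smaller on the new one, I will investigate the surface and its baseline growth. Neither outcome calls for recloning.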